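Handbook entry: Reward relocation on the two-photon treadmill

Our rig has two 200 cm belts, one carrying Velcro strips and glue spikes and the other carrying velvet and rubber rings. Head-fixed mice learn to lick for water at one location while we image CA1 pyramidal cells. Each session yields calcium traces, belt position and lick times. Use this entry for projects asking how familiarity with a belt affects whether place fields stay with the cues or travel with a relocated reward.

A quick comparison of the trained belt with a fresh one can mislabel an order effect as a novelty effect. A mouse's second belt can produce mainly goal-referenced coding that survives equal training. Support for this is slim, and for unknown reasons other setups differ, with virtual reality retaining spatial coding and gaining little goal referencing. Establish what happens on our rig as follows.

1. Train with a fixed reward, log the laps, and alternate the starting belt between mice. This separates materials from order.
2. Test the first belt before introducing the second, because later exposure may alter the baseline.
3. Test the second belt on its first day and again when its lap count equals the first belt's. Never skip this retest. Recovery toward baseline points to novelty, while persistence points to history. Do not merge the belts as "familiar."
4. Retest controls on the first belt, since time and repeated moves may also change coding. If mice are plentiful, give each test its own cohort with no previous reward move.
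5. Make every test about 100 laps before and 100 after a 100 cm reward move. Half a belt separates the two predictions most widely.
6. Keep cells with reliable fields in both blocks. Because the belt loops, convert each peak change Δ to d = min(|Δ|, 200 − |Δ|).
7. Set w where a fixed-reward session's shift histogram reaches chance, to allow for ordinary jitter. Score d ≤ w as space-referenced, d ≥ 100 − w as goal-referenced, and anything else as intermediate.
8. List all three fractions by mouse, since intermediates may approach half. Compare each referenced class with 2w/200, its share under random remapping.
9. Correlate population vectors across blocks in belt and reward coordinates for a threshold-free check. Plot field locations too, because counts hide whether goal coding sits just past the reward or covers the belt.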